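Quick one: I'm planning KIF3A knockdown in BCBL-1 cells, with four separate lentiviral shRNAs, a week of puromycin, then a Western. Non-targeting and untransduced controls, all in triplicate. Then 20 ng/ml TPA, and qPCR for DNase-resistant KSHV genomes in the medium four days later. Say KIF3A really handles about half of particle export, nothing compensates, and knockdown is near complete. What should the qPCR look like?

Let's start with what the method relies on. Lentiviral knockdown is easiest in readily transduced adherent lines, and assumes that the selected cells stay silenced and otherwise behave normally. BCBL-1 cells grow in suspension and transduce less readily, but puromycin removes untransduced cells, and integrated hairpins should persist through induction. They also lack the primary cilia that make KIF3A loss so disruptive to signalling in many adherent cells.

They do carry a stress-sensitive latent virus, so could the vector or hairpins impair its replication? Vector effects should also appear in our non-targeting control, and four different sequences are unlikely to share an off-target effect large enough to halve output. Intracellular viral DNA would provide a simple check.

We also assume that protected genomes represent exported particles. Dying cells can spill capsids, and TPA causes some death. However, if a fifth of the control signal arose that way, our reduction would only shrink from 50% to 40%.

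So we expect roughly half as many extracellular genomes with each effective hairpin, or about one cycle later in the qPCR, perhaps a slightly smaller shift. Non-targeting and untransduced cells should be similar, and intracellular genomes should be unchanged or slightly higher.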